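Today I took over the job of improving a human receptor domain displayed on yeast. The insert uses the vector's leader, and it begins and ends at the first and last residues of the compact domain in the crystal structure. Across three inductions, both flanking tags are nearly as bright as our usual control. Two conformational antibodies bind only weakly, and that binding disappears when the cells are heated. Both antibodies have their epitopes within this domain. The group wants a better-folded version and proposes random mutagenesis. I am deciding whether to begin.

Boundaries cause trouble when an insert carries a native signal peptide or a hydrophobic membrane-proximal stretch outside the fold. Those segments can pull down both tags and nearly eliminate conformational binding, and I would then compare trimmed versions before blaming the domain. This insert, however, spans only the crystallized fold, so there is no extra segment to remove. The bright tags agree with that, and cutting further would damage the domain itself.

The group's reading is reasonable. Full-length protein reaches the surface, but probably only a small share is properly folded. The loss of binding after heating supports using these antibodies as folding reporters.

I will go ahead with the existing construct and mutagenize it at about three nucleotide changes per gene. I will sort on one antibody's signal relative to the C-terminal tag, so that I do not merely select for more display. The second antibody stays out of the sorts and will serve to check the hits. Promising variants will also get a heat denaturation curve and size-exclusion chromatography as soluble proteins.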